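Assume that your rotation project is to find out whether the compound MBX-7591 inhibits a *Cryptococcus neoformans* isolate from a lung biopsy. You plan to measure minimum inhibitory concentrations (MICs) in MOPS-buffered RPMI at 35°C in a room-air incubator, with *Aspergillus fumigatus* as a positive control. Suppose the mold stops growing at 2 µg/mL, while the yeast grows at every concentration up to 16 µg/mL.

**1. Would the successful control justify calling the compound inactive against the yeast?**

No, it would show only that the drug stock works. MBX-7591 inhibits *A. fumigatus* equally with or without added CO2. Against *C. neoformans* in broth, it has little effect in air but reaches similar potency to that against the mold in 5% CO2.

**2. What should you do next?**

Set up two matching dilution plates without fatty acid supplements. Add one yeast suspension to both, for 1,000 cells/mL in 200 µL per well, and fit gas-permeable membranes. Incubate at 35°C for 72 hours, one in air and the other in 5% CO2. Confirm good drug-free growth and steady pH, then find the lowest concentration with no visible growth on each.

**3. If only the CO2 plate shows inhibition, what should you conclude?**

Take the difference as real if it is at least fourfold and repeats. It remains an open question which MIC reflects how an infection would respond, so report both. If the CO2 potency is useful, keep the yeast in your project.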